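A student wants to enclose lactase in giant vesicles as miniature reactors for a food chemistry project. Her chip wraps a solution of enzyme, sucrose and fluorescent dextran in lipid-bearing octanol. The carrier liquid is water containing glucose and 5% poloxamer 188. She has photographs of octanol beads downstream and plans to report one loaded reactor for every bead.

**1. Why might her count be misleading?**

Oil also comes free when a membrane tears. With no glycerol present, 5% poloxamer can cause such tearing during dewetting, the stage when octanol leaves the bilayer. She could have many beads while nearly all her lactase floats outside.

**2. How should she decide whether to alter the formulation?**

She should add a membrane stain to a trial batch and count vesicles that keep their dextran. Her own check matters because this concentration serves some laboratories well and fails badly in others, with no established explanation. Good retention calls for no change. Scarce vesicles amid escaped dye call for trying 0.1% w/v poloxamer externally and 0.02% internally.

**3. What if the cargo then stays in, but the oil stays on?**

That is stalled separation. In her salt-free solutions, she can move slightly squeezed droplets at about 1 mm/s, or enrich the oil, starting from 25 mg/mL of 2:1 DOPG:DOPC. A one-minute spin at 2,000 × g is the fallback. Support for these adjustments is limited to one system, so she should image again afterward.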